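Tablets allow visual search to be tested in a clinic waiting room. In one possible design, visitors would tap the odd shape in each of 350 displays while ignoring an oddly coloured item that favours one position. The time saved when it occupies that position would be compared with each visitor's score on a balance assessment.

Such savings are dependable for groups but not for individuals in online colour-singleton search, so take precautions with tapping times too. Calculate split-half reliability, corrected by 2r/(1+r), both including and excluding bivariate outliers, who can make a weak measure look sound. Include displays without the coloured item so that capture can be scored.

The expected correlation is limited to √(saving reliability × balance reliability). When that is undetectably small, redesign the measure. When reliability suffices, publish the simple correlation alongside one controlling for capture, scored from trials not used for the saving.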